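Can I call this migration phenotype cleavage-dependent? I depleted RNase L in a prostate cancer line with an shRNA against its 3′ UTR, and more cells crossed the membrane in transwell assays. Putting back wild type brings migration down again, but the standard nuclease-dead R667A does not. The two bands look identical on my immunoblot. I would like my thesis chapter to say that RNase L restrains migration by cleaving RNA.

For now, write that R667A did not rescue and that dependence on cleavage is unresolved. The substitution may also change conformation or partner binding, which equal bands cannot reveal. Another active-site mutant could share that defect.

The most useful addition is Y312A, which blocks activation by changing one 2-5A contact in a different domain. It can restrain migration where R667A fails, which would reverse your conclusion. K240N/K274N is optional, since altering that motif may disturb more than activator binding.

Express wild type, R667A, Y312A and residues 1–335, which keep the interaction domain whole, at matched levels in your depleted cells. Assay ribosomal RNA cleavage after 2-5A transfection in cells lacking endogenous activity, and ideally in your line too. Then tabulate activity against rescue.

One verified inactive variant that rescues argues that cleavage is dispensable, however many others fail. If all fail, a requirement is more plausible but unproven.

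The evidence for cleavage-independent migration control is thin, and Y312A retains its catalytic site, so check for residual cleavage. Fragment rescue in knockout cells would be stronger confirmation.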